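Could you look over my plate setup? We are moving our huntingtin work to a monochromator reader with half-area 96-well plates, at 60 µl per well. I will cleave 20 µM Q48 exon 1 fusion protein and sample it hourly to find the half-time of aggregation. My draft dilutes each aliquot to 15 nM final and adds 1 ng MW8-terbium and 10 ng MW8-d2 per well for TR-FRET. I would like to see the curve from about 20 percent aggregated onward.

Raise the final concentration to about 1 µM in monomer equivalents. This pair needs roughly 40 nM aggregate in TR-FRET and spans about two log units, so at 15 nM even complete aggregation would probably be invisible. At 1 µM, your 20 percent point represents 200 nM. Only the washed electrochemiluminescence format offers picomolar detection.

Your antibody amounts suit a 6 µl well, so multiply them by ten. Dilute each resuspended aliquot tenfold in buffer with albumin and Tween-20, then combine 30 µl with 30 µl mix containing 10 ng MW8-terbium and 100 ng MW8-d2. Read at 665 and 615 nm after one hour at room temperature, keeping the timing identical throughout.

The 40 nM figure is thinly supported and your reader may do worse. First titrate fully aggregated material twofold from 4 µM to about 20 nM. Confirm that 1 µM is in the proportional region and that 200 nM is several times the concentration giving the blank mean plus three standard deviations. Include uncleaved fusion and cleaved Q16 controls.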